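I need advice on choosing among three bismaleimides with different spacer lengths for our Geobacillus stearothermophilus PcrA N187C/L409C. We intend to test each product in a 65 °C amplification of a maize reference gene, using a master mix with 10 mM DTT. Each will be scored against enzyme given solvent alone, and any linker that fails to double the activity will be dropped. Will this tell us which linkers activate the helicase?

That cutoff could eliminate three good linkers. Your solvent control can lock itself, because its neighboring cysteines spontaneously join in a disulfide that holds the active conformation. The enzyme keeps amplifying at 10 mM DTT and is inhibited only above about 50 mM. Assuming additive activities and equally effective locks, a control that is more than half locked makes doubling impossible.

Start all four samples from one batch. For each linker, reduce the protein, clear away the reductant and add the bismaleimide without delay. Next, run the maize reaction with all four at an identical, limiting helicase concentration, across 0, 10, 50 and 100 mM freshly made DTT.

Concentrated DTT cleaves the disulfide and largely spares chemically bridged enzyme. Your screening dose is therefore the one that depresses the solvent control most while preserving crosslinked activity. A single-cysteine variant is the baseline to try if the curves never separate.

Hold that dose in every well so the disulfide doesn't return, and drop no linker until you have scored it there.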